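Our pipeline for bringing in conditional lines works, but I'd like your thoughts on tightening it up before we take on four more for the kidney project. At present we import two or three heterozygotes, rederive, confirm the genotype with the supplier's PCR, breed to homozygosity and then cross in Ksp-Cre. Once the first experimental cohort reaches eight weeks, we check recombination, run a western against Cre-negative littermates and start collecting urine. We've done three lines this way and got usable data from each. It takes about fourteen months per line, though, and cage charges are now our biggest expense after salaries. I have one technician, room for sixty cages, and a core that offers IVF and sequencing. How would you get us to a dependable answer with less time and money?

I'd bring Ksp-Cre in at rederivation. Import frozen sperm and have the core do IVF with oocytes from your Cre females, then cross Cre-positive flox/+ offspring to flox/+ mates. One pup in eight will be a conditional knockout, enough for a pilot about six to seven months after IVF. Use flox/flox mates for subsequent cohorts to get one in four, or one in two once both parents are homozygous.

Validate each allele before expanding it, because the supplier's PCR doesn't show that it works. Most do, but a loxP site or cassette can disrupt splicing and leave your controls deficient or even null. Before importing, ask how Cre-negative homozygotes compare with wild type, and request DNA and the full map. Sequence across both loxP sites, nearby splice junctions and the floxed exons, and check for a retained selection cassette. Knockout-first alleles need Flp before Cre, so buy the converted version where available. Compare kidney protein in the first Cre-negative homozygotes with wild-type littermates, inducing it if it is scarce at rest, since your current western could miss a hypomorph. Replace any allele that is null without Cre.

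Check kidney recombination in spare Cre-positive heterozygotes from the first litters, and protein loss in the first knockouts at weaning. Use staining or enriched tubules, as untargeted cells dilute the signal. Include a deleted-allele PCR in routine genotyping to catch germline recombination.

With one technician, I'd start two lines, then the others three months later, allowing about twelve cages each and keeping the rest for Cre stock and overflow. Genotype before weaning, and freeze sperm from finished lines to free their cages.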